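Two aspartates let the membrane protease SPPL2c cut proteins, but they also help it hold and protect an uncut partner. Mutating either removes that protection, which is then wrongly credited to cutting.

Similarly, replacing a bacterial kinase's tail tyrosines with phenylalanine prevents their phosphorylation, but probably also breaks a contact between subunits. Polysaccharide output falls, and phosphorylation wrongly seems necessary. In each case, the altered part had a second job.

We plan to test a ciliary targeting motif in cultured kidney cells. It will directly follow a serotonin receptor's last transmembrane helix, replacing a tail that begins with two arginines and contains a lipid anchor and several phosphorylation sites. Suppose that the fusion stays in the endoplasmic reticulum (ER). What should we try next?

This replacement also removes several things at once, so the loss of one may be blamed on another. The arginines, like the aspartates, may do overlooked work: basic residues probably seat the helix's cytoplasmic end. Without them, a working motif could look inactive. Mouse rhodopsin cut flush needs both its flanking lysine and its motif for even partial ER escape, although here that is only a suspicion.

Before restoring the whole tail, compare the bare truncation with versions carrying the motif, the arginines, and both. Measure ciliary signal and, if the receptor is glycosylated, endoglycosidase H resistance to report ER exit. Rescue only with both would suggest that the junction was masking the motif.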